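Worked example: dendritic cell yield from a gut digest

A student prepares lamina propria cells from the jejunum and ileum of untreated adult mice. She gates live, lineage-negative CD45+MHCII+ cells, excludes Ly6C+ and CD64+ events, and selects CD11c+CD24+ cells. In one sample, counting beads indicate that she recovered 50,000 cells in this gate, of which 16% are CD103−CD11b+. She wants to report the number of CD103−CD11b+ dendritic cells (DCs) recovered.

The tissue determines whether this gate is sufficient. In mouse colon, about 30% of it consists of CD14+ cells, a mixture of CD26+ DCs and CD26− macrophages that escape CD64 exclusion, and both CD14 and CD26 are needed to separate them. These samples, however, come from jejunum and ileum. Both CD14+ populations are essentially absent from the steady-state small intestine, so the standard gate is adequate and needs no extra stain or correction. The student multiplies 50,000 by 0.16 and reports 8,000 recovered CD103−CD11b+ DCs for this sample.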